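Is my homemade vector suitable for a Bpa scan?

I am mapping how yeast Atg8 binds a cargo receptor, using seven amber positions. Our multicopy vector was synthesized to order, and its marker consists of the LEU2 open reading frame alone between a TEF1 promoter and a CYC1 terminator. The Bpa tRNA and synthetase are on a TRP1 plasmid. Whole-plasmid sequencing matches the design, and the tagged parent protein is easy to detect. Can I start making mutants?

Go ahead and use the vector as it is. LEU2 plasmids raise a concern when the marker was taken with its native upstream DNA, which can include the tRNA3-Leu gene. In pESC-LEU, that gene begins 463 nucleotides before the start codon and reportedly hampers Bpa incorporation badly, which is why its HpaI–SfoI segment should be removed. Your marker contains only the LEU2 coding sequence behind a TEF1 promoter. The upstream DNA is absent, so there is nothing to delete.

Run the ordinary pilot with two or three single amber mutants and the parent. Include a residue already known to touch the receptor. Compare cultures containing 0.5 mM Bpa with cultures lacking it, and look for full-length protein that depends on the supplement. Functional rescue alone would not demonstrate incorporation.

For cross-linking, keep the cells on ice and apply roughly 54 kJ per square meter of 365 nm light over 15 minutes. Your positive control should give a slower band that disappears when either light or Bpa is omitted. Once it does, make and score the remaining positions.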